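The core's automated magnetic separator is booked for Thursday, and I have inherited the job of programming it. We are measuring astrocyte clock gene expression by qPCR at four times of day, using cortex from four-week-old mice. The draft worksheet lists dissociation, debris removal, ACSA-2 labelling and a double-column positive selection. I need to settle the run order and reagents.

Automation will not change what the beads bind. Oligodendroglia probably pick up ACSA-2 beads too, so even two columns could give me only 60% astrocytes, with a third of the cells O4-positive.

I will therefore block Fc receptors, label with anti-O4 beads and run a depletion program first. Only the collected negative fraction gets ACSA-2 beads and positive selection. That should bring me near 85% astrocytes, with around 6% O4-positive cells. These are tentative manual-column figures, so I will split a practice suspension and check both routes by flow cytometry.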